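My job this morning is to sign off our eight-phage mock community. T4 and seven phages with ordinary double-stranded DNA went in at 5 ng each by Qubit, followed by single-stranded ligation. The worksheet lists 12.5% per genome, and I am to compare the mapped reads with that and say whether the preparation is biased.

I need to fix the worksheet first. T4's glucosylated hydroxymethylcytosines apparently make Qubit read about three times too low, so we probably added 15 ng. Ligation should keep much of it, since it is multiple displacement amplification that nearly erases such DNA. That makes T4's expected share 15/(15 + 35), or 30%, leaving 10% for each of the others. Reads near those values would implicate our quantification. The factor is rough, so I will check it by dividing clean T4's absorbance-to-Qubit ratio by the typical ratio of the other stocks.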